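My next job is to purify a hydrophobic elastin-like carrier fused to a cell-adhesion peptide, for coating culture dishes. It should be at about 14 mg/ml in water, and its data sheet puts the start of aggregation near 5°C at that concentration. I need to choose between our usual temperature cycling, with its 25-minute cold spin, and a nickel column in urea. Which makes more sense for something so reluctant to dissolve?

I needn't give up on cycling. These transitions are gradual, and most of the protein may stay in the cold supernatant. The 25 minutes worries me more. A hydrophobic, His-tagged ELP concentrated in water is known to lose more to the pellet the longer it spins near its onset. My fusion might do likewise, so I'll compare matched aliquots on a gel, including both pellets and supernatants. I'll try cycling first, starting with 2 minutes at 4°C and 17,000 g in a pre-chilled rotor, and discard no pellet until that gel is read.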